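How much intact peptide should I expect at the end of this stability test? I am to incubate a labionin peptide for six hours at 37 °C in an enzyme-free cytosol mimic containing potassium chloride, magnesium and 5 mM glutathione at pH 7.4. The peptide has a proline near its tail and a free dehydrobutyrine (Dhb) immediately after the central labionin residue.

Proteolysis would be the obvious threat, except that the mixture has no enzymes. That leaves a weakly reactive group, enclosed in a ring, facing a large pool of reaction partner. Enclosure sounds protective, yet it can hold a group closer to its product's geometry and lower the barrier. If glutathione finds my Dhb in that state, a forecast of full recovery will be too high, and I could mistake the loss for badly cyclized stock.

Labionin can strongly activate Dhb beside its quaternary carbon, probably by deforming it. With 10 mM β-mercaptoethanol at pH 8.0, most can react in five hours while linear Dhb survives. My thiol, concentration and pH differ, so I suspect loss but can't give a percentage.

I'll confirm labionin in a derivatised hydrolysate, then follow both parent and glutathione adduct by LC-MS at one, five and six hours. Alongside, I'll run a dehydrated linear analogue with alanines replacing the ring-forming serines and cysteine, so that Dhb is its only dehydro residue. Activation should show as one accumulating adduct on the cyclic peptide, with little or none on the analogue.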